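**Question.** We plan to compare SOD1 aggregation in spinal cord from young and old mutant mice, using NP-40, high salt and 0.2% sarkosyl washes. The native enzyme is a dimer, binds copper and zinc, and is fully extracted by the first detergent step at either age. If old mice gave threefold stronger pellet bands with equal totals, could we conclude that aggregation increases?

**Best answer.** You are naming an entire fraction after one possible occupant, so ask whether healthy protein could be there too. That happens when the working form clings to something that survives washing. It probably explains why mild pellets of the actin-binding protein TRIOBP-1 can give the wrong direction for aggregation in brain.

Your native enzyme leaves in the first supernatant in both groups, so there is no normal insoluble pool to confuse matters. Mild fractionation suits such a target.

Yes, then, a consistent increase across animals would support more detergent-insoluble aggregate with age. Keep your washes, load equal tissue equivalents, and report pellet signal relative to total SOD1 for each mouse.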